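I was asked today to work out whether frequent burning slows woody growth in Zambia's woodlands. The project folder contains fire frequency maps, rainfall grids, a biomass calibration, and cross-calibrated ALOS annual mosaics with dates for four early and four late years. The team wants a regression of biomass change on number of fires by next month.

My slope will only be as good as the change map. These mosaics are stitched from paths flown on different days, and half a decibel over eight years looks like 1.5% annual change. Fire frequency also varies in broad patches, so a stripe could pass for a fire effect.

Could I just add rainfall as a covariate? I doubt that would suffice. The provider has already adjusted the paths, which probably helps explain why stripes can follow wetness so poorly. Simple means would keep part of every bad acquisition.

I'll let the change data expose them. I need annual percentage change, in linear power, for all 16 early–late pairings, split by acquisition interval. In sliding 240 by 90 km windows, I'll flag segments whose quartiles, or share of wooded pixels above the overall median, fall outside the local 10th–90th percentiles. Anywhere flagged in most of its windows loses that pairing. Then I'll weight years by pairings retained, composite, and convert to biomass.

Those settings may not transfer, so I'll vary them and see whether my fire coefficient holds.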